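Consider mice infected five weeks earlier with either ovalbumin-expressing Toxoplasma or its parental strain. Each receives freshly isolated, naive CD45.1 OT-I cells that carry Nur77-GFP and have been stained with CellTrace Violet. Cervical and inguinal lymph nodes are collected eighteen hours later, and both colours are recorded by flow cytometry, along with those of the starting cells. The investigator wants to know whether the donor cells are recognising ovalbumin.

Read the reporter in the usual way. Gate live CD8 donors by CD45.1, set a GFP threshold on the starting cells, and calculate the percentage above it in each sample. For each node type, compare the two infections, using mice as the replicates. A reproducible excess with the ovalbumin strain shows recognition and also confirms that the reporter distinguishes the groups.

More caution is needed when cells are expanded in culture and then spend a week in a chronically infected host. Their GFP can look alike with and without antigen, possibly through carryover from culture, antigen-independent induction or fading of an earlier signal. In that design, dye dilution relative to the parental infection should decide the result.

These cells, however, were naive and were recovered after eighteen hours. They have no culture stimulation to carry over, and newly induced GFP has had little time to fade. The parental group accounts for any induction by infection alone. Since naive cells will scarcely have begun dividing, undiluted dye is expected, and GFP is the right measurement.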